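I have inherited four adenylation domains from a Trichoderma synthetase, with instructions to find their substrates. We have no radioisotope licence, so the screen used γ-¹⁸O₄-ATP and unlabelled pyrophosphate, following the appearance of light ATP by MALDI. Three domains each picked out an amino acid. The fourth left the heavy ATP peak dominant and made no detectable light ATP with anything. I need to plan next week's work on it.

Light ATP forms only when adenylation reverses, so this readout could miss a working domain, just as radioactive exchange can. Before recloning, I'll rescreen the whole panel by hydroxylamine trapping, which needs only the forward reaction. I'll incubate enzyme, amino acid, ATP and magnesium with 150 mM hydroxylamine for 16 hours at 30 °C, add acidic ferric chloride, spin, and read at 540 nm against no-enzyme blanks. I'll confirm hits by intact mass of the holo carrier construct, using about two equivalents of amino acid and ATP, since excess can attach several residues.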